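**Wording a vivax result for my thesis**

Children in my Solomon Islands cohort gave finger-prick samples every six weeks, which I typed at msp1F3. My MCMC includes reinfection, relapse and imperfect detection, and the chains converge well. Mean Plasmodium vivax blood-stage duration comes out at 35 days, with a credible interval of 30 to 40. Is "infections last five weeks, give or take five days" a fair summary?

**Best answer:** "Give or take" implies that error is equally likely in either direction, whereas yours probably runs downward. At one locus, a months-long infection looks like several short ones with relapses between them, and such models lean toward splitting it. Time to relapse shrinks too. Good convergence does not prevent this.

Write "probably five weeks or more, possibly much more." To see how much more, simulate your cohort with durations several times yours and refit with the same priors. Keep that cautious wording unless the model recovers those long durations.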